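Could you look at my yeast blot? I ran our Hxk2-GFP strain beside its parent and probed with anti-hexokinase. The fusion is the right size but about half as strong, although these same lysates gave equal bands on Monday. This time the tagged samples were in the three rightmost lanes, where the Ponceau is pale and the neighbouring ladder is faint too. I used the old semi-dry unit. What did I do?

You most likely had poor transfer on the right side of the blot. The ladder is the giveaway, because underloading your samples would make the Ponceau pale but would not weaken the marker beside them. With equal bands from the same lysates on Monday, there is no reason to suspect the strain.

On an old semi-dry unit, the usual cause is uneven contact from a warped plate, tired springs or a lid that sits crooked. Salt deposits or a worn electrode can do the same. Next I would suspect the stack, which may have been drier or less well rolled on that side. Trapped bubbles tend to leave sharp blank spots instead of a broad fade.

If you still have the gel, stain it with Coomassie. More protein left on the right confirms the diagnosis, and leftover prestained ladder may show it straight away. Don't try to rescue the numbers by normalising to Ponceau, since transfer losses vary with protein size and your fusion is about 81 kDa against 54 kDa for Hxk2.

Rerun the same lysates with parent and tagged samples in alternating lanes and a ladder at each end. Include a half load of the parent so you can see what a real twofold drop looks like. Wipe the electrodes with distilled water, equilibrate the gel in transfer buffer for 10 to 15 minutes, and use fully soaked papers cut to size. If the membrane is PVDF, wet it completely in methanol first. Centre the stack, roll each layer and seat the lid squarely. About 15 V for 30 to 45 minutes is a reasonable start for a minigel, within your unit's limits.

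Check the Ponceau before you spend any antibody. If the same side is pale again, the unit is probably at fault, so switch to a wet tank at 100 V for an hour with cooling, or 30 V overnight in the cold room.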